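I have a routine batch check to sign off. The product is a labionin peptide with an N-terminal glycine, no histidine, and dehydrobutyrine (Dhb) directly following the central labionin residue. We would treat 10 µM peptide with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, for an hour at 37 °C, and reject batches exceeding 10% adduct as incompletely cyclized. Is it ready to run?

The limit treats a group's low reactivity as fixed, although the structure we are testing for changes its surroundings. Tying a group into a ring may block approach, but it may also bend the bonds toward the arrangement they will have in the product. Then the correct molecule gives a positive test.

We intend to detect leftover dehydroalanine, but addition to Dhb gives the same +78.01 Da. We would overstate incomplete cyclization and could discard every good batch.

Labionin formation can make this very position a good thiol acceptor, probably by distortion, despite the quaternary carbon beside it. Evidence is limited to one scaffold, but I should allow for about 30% adduct in an hour from perfect material, three times our limit.

I won't sign this version. Acceptance should rest on no iodoacetamide adduct at +57.02 Da, suppressed fragmentation inside the ring, and labionin identified by hydrolysis, derivatisation and LC-MS. That last test distinguishes it from lanthionine plus dehydroalanine, which has the same mass. I'll write those three in and delete the 10% limit.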